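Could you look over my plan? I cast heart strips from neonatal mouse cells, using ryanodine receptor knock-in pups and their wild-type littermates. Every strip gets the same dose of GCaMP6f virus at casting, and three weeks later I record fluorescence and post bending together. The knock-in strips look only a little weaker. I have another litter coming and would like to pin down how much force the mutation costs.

Take that number from strips without GCaMP. Weeks of Ca²⁺ binding by the sensor can relieve diseased cells while weakening healthy ones, so equal doses could still hide much of the deficit.

Split each genotype into untransduced, empty-vector and sensor arms across several litters. Under matched conditions, calculate R = mean knock-in force / mean wild-type force for each arm, and report the untransduced 1 − R. If R(sensor) / R(empty vector) is convincingly above one, the sensor masks the defect. Evidence comes from a different mutation, so yours needs this check.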